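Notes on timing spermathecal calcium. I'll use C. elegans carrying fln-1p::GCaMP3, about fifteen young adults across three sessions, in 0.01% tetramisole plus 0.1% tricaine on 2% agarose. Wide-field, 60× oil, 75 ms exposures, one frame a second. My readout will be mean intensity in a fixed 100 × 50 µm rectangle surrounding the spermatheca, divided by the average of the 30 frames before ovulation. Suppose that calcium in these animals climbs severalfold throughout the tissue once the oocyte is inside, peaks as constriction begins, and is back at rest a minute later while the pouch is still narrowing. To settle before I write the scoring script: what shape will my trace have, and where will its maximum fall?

Let's start with what dividing by a resting baseline assumes. It suits flat, stationary cells, where the same amount of indicator stays in the measured region and we collect its light with constant efficiency. Our tissue stretches around an oocyte and then squeezes it out, and GCaMP3 has no reference channel, so we should ask whether shape changes could pass for calcium.

Stretching thins the wall and dims individual pixels, while constriction gathers indicator into brighter ones. But we are averaging a fixed rectangle around the whole organ, which amounts to summing its light and dividing by a constant area. Moving the same GCaMP around inside that box barely changes the sum. The requirement is that the tissue stays inside, which a 100 × 50 µm box should allow in an immobilised worm.

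Next we consider focus, since the oocyte pushes the walls well beyond the depth of field at 60×. In a confocal slice, that could lose much of the signal. In wide-field, defocused light is mostly blurred and still collected, so we lose mainly what spills past the box or scatters. As a rough estimate, that could change the mean by ten or twenty percent. To erase the peak or move it to late constriction, it would have to rival a severalfold, tissue-wide calcium response. At most, it should nudge the maximum along a broad crest or leave a small baseline offset.

So we expect a trace that sits near 1, rises after oocyte entry, reaches its maximum at about the onset of constriction, and falls to roughly 1 a minute later, while the pouch is still narrowing. One frame a second resolves that comfortably. We can score the maximum of a lightly smoothed trace as the calcium peak, subtracting background first so that it doesn't compress the fold change.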